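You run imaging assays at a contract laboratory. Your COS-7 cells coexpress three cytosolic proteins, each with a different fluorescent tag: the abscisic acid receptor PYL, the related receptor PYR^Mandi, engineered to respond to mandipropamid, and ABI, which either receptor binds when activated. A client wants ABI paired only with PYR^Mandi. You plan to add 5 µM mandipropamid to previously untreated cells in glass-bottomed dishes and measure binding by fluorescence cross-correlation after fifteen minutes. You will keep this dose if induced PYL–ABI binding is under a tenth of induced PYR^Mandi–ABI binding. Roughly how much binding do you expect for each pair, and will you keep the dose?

The selectivity of this switch comes from the receptor pocket. PYR^Mandi was made by introducing several substitutions that let it accommodate mandipropamid, a fungicide that does not appreciably activate the natural receptor. PYL lacks those changes. Shared ancestry and a shared partner therefore give little reason to expect a shared drug response, and moving the proteins into COS-7 cytosol does not alter either pocket.

The dose is generous for a receptor that responds in the nanomolar range, so the concern is whether the excess recruits PYL. That would require meaningful activation of an unadapted pocket at low micromolar concentration, for which I see no good basis. Mandipropamid enters cells readily, and fifteen minutes should bring the intended pair close to its plateau. Competition for ABI would, if anything, suppress PYL binding further.

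The cells have had no earlier abscisic acid treatment, so there are no leftover drug-induced PYL complexes, and mammalian cultures should not supply enough hormone to matter. Any ligand-independent association belongs to the baseline and drops out of induced binding. An indirect signal is also conceivable, because this receptor family can dimerise and might carry PYL along with PYR^Mandi. However, activated receptors bind ABI as one-to-one complexes, making such bridging an unlikely source of substantial signal.

Cross-correlation will understate the intended interaction, because some fluorescent tags are dark, detection volumes overlap imperfectly, and expression is unequal. A raw amplitude well short of one is therefore compatible with saturation. Those losses affect both pairs broadly alike, while spectral bleed-through should be largely unchanged by the drug. Neither is likely to close a tenfold gap.

I expect strong PYR^Mandi–ABI binding, roughly 70–100% of the signal from a tandem-fusion positive control, and induced PYL–ABI binding indistinguishable from zero, at most a few percent of the intended pair. I would keep 5 µM. I am fairly confident it will meet the one-tenth criterion, though less sure of the absolute amplitude.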